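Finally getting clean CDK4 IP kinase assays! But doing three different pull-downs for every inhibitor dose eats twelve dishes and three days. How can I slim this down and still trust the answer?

Run the full dose series with just the CDK4 pull-down, and keep the other two for vehicle and one high dose. I'm assuming that you have four conditions, one dish per IP, and that the others target partners such as cyclin D or p21. That takes you from twelve IPs to eight. If one of the three is your IgG control, run it once per experiment on vehicle lysate.

Don't let one partner IP stand in for the other. In p21-rich cells, a few hours of palbociclib can lower CDK4 T172 phosphorylation and activity in p21 IPs while both persist in cyclin D IPs, possibly because the active kinase ends up p21-free. Other drugs, lines and treatment times may differ, so compare them in treated cells before dropping either.

Next, use one dish per dose and split the lysate. Test 100, 250 and 500 µg of untreated lysate once, and pick the smallest input that gives a signal well above background and within the linear range. Get both activity and composition from each IP by blotting the same reaction for phospho-Rb substrate, CDK4 and its partners, or by splitting the beads at the last wash.

To save time, snap-freeze washed cell pellets and process them together. A 2 to 3 h IP at 4 °C often replaces an overnight one, letting you lyse, assay and run the gel in one day and finish the blot the next. Compare this with your current protocol once before switching, since you've only just got it clean.

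Keep the vehicle and IgG controls, normalize activity to recovered CDK4, report that recovery too, and do three independent experiments. Also blot the inputs for phospho-Rb and total Rb, because reversible inhibitors can wash off the beads, leaving an active IP from cells in which the kinase was fully inhibited. If cellular phospho-Rb is suppressed, an active IP is no reason to raise the dose.

If you only need cellular potency, do the dose curve by phospho-Rb blot from a six-well plate and reserve IPs for two doses. If you want direct inhibition of the enzyme, make one large IP from untreated cells, divide the beads and add the drug to the reactions.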